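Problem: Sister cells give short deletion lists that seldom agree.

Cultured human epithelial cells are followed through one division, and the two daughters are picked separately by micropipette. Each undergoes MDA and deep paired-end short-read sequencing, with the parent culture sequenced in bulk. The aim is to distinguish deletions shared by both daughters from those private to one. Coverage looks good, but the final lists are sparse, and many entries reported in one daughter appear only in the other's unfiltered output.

Likely cause: The chimera filter may require complete agreement between a deletion and its linked SNP allele. Bad mapping or clipping can make a junction read pass for reference, so this setting discards something like 30% of real events in each daughter.

Check: Run known, phaseable germline heterozygous deletions through the filter with zero and then one conflicting read permitted. A marked rise in recovery implicates the setting. Repeat whenever depth or chemistry changes.

Remedy: Require two supporting reads and let one conflicting read stand on the deletion's haplotype. Continue rejecting candidates with two conflicts, or with any deletion read on the opposite haplotype. Subtract germline events using bulk.

Always pair this change with a separate cutoff for each daughter, since more artifacts will pass. Compute T(c) as candidates with c supporting reads per position with c phaseable reads. Fit a constant k1 plus an error term E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Use the least support for which the upper-tail ratio ΣE/ΣT falls below 0.1. Omit cells whose curves fail to fit or decline.

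Limit: Evidence mainly covers deletions under 100 bp. Inspect kilobase calls for internal loss of depth and heterozygosity.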